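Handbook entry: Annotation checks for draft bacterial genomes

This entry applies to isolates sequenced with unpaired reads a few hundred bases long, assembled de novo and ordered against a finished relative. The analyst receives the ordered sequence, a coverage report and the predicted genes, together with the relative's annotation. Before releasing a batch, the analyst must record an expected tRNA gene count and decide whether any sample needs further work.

1. Identify reference tRNAs in rRNA operons and in repetitive tandem arrays at least about a read long, because these loci break contigs.
2. Deduct them all, since arrays usually vanish whole. For E. coli K-12, this leaves roughly half the reference count.
3. Adjust the target to the median of trusted, identically processed drafts, because losses vary with genome and pipeline.
4. Align outliers to the reference, because absences in unique sequence merit investigation.
5. Never add coverage just to raise this count, as equally short reads still cannot bridge the repeats.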